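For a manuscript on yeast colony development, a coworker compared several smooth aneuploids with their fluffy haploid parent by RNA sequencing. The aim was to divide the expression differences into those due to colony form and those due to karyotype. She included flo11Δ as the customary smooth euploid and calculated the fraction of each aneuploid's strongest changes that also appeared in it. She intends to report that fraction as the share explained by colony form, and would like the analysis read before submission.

That fraction could greatly exaggerate the role of form. It assumes that removing an adhesin does nothing except flatten the colony. In fact, flo11Δ has a wide expression response that extends to FLO10 and to FLO11's own regulators, TEC1 and MGA1. Aneuploids that turn FLO11 down can share much of it, while colonies made smooth another way can stay close to the parent. At present she can claim only that FLO11 deletion reproduces the shared changes.

The essential addition is a smooth euploid in which FLO11 remains well expressed. She should start with cis3Δ and turn to other structural genes if it fails to flatten. Two independent isolates of this deletion and two of flo11Δ should be sequenced with the parent and aneuploids.

All log2 fold changes should use the parent as reference, with extra chromosomes omitted from normalization. For each haploid disome, she should reduce the duplicated chromosome's values by one. She must then confirm that the new control has kept the bulk of its FLO11 expression.

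Among mutants that are equally smooth, the one with the weakest response best estimates the contribution of form, since that contribution should be present in them all. Even this strain may add effects of its own. Plots of each deletion against each aneuploid will show whether the largest changes match in magnitude, which correlation coefficients can miss.

The manuscript can then describe three groups. Changes of comparable size across all smooth strains are possible effects of form. Changes matched by flo11Δ but not by the quiet control are consistent with Flo11 reduction, wherever the aneuploid represses FLO11, and may include causes of smoothness. Changes restricted to aneuploids indicate other effects of karyotype.

She should also state the limits. Experience with cis3Δ covers one background at four days on rich medium, so it needs validation in her conditions. Either deletion may leave an irregular rim, and whole-colony samples can dilute local responses. Feedback from Flo11 remains an interpretation, which re-expressing FLO11 in an aneuploid would help examine.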